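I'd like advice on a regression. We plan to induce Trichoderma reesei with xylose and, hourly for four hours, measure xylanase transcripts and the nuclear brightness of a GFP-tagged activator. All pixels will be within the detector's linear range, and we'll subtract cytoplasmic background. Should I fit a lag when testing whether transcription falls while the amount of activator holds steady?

Saturation could fake a plateau, but your linear range excludes that. Before fitting lags, consider that your predictor is a label that can exist without its source, and such labels overstate the source's presence. In roots, a fluorescent reporter can seep into neighbouring cells and suggest gene activity there.

Your GFP could similarly suggest activator in nuclei that have lost it. You might then invoke inactivation to explain falling transcripts, when the protein was simply disappearing.

In this fungus, GFP can survive degradation of its partner and apparently stay nuclear, even leaving the cytoplasm dark. So freeze biomass at each imaging time, extract cold with protease inhibitors, and run an anti-GFP Western separating the fusion from 27 kDa free GFP. If the intact fraction declines, use the loading-normalized full-length band as your predictor, and only then test for a lag.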